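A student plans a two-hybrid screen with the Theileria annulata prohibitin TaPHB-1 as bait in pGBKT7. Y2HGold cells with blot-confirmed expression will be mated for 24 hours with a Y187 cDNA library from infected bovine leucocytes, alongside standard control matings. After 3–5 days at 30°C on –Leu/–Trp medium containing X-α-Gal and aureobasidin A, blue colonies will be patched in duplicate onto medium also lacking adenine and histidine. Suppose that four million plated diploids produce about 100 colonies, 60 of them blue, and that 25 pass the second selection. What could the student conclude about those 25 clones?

The Gal4 two-hybrid method was built around soluble proteins, and it assumes that the bait reaches the nucleus, folds there and doesn't activate transcription alone. Prohibitin normally sits in a membrane complex, so those assumptions deserve a look.

Could the bait be switching on the reporters itself? Every diploid carries it, so that would give a lawn or many thousands of colonies. You have about 100 from four million, or one in 40,000, and only 25 survive the stricter selection. Autoactivation strong enough to explain growth on all the selections doesn't fit those numbers.

The hydrophobic N-terminus could keep some fusion protein out of the nucleus, and the bait lacks its usual parasite partner, neither of which a blot addresses. However, these would mainly cost you interactions, making the list incomplete without invalidating what was recovered. More relevant to individual clones is that some preys activate reporters independently or stick nonspecifically to a coiled coil such as prohibitin's. That will probably remove some hits, as it does in most screens.

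The student can reasonably call these 25 candidate TaPHB-1 interactors in yeast, with all four reporters active if the patches stay blue. They need not represent 25 different proteins, and the library contains both bovine and parasite cDNA. I would rescue and sequence the prey plasmids, then retest each in fresh yeast against the bait, empty pGBKT7 and an unrelated bait. Those that depend on TaPHB-1 merit co-immunoprecipitation or a similar test before any claim about binding in infected cells.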